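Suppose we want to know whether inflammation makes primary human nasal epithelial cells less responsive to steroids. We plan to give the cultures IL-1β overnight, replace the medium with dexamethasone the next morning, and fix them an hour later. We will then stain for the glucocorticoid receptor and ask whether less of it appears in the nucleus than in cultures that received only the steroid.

Look closely at that morning medium change, because it also removes the cytokine. In A549 lung cancer cells, overnight IL-1β lowers steroid-driven nuclear receptor by about 30% when it stays through the challenge. Switch those cells to steroid alone and you see no clear drop, so an active cytokine looks inactive. Adding it only with the steroid gives no clear drop either.

Nasal cells may behave differently, so we check the schedule and leave that 30% with A549. Run three arms together, with identical medium changes. One gets steroid only. The second gets IL-1β overnight, then steroid alone. The third gets IL-1β overnight and again with the steroid. Start from 5 ng/mL IL-1β for 16 hours and 10 nM dexamethasone for one hour, and include vehicle and cytokine-only controls.

Express nuclear intensity as a percentage of steroid-only, and put a confidence interval on the difference between the two pretreated arms. Similar inhibition means the effect survives washout, while none in either sends you to verify cytokine activity and dose. Until you have that comparison, keep IL-1β in your main challenge medium.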